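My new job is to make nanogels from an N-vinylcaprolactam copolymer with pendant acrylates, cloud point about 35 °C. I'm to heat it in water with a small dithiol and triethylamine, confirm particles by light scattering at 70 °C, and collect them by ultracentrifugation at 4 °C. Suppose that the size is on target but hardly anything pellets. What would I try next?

Before spinning harder, I should ask why I'd believe there was anything to collect. My only evidence would be an outline, seen under conditions that never test its strength. Outward form can be normal with the working connections missing. A membrane stain shows long nerve branches in ageing mutant flies even when their synapses are decaying.

Hot diameter is my membrane stain, and crosslinks are the connections it can't see. I might blame the centrifuge for losing a product that I never made. Acrylated poly[oligo(ethylene glycol) methacrylate] heated with these reagents in water can form particles that simply dissolve when cold, probably because the dithiol and amine remain mostly outside. Mine is a different polymer, so I'd chill a sample and see whether scattering drops to background.

If so, I wouldn't count on extra dithiol soaking into collapsed particles. I'd start again with everything in THF: polymer at 0.5 mg/mL, half a mole of dithiol per mole of acrylate, and catalytic amine. That goes promptly, drop by drop, into three volumes of briskly stirred deionized water at 70 °C, vented in the hood, for two hours. I'd return to the centrifuge once the particles survive chilling.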